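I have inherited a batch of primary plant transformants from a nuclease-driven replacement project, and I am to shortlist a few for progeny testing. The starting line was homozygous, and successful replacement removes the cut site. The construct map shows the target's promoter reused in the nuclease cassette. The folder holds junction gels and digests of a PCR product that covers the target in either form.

My first move is to pull out every plant whose product stays wholly uncut while the control digests fully, and keep those with any junction. Two lost sites probably mean strong, early cutting, my best prospect for inheritance. Long junctions stay in, since one side may have healed by end joining. Half-cut plants with tidy junctions tempt me, but they could hold recombined donor elsewhere or edits outside the germline, so they are reserves. The evidence here is slim, and resistance could be mere mutation, so I will check the offspring.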